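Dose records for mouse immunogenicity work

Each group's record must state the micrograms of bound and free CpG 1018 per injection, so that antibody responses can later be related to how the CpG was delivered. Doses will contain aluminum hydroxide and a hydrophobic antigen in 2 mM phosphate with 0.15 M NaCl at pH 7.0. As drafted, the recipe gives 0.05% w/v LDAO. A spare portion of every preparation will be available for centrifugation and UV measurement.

Do not simply enter added CpG minus supernatant CpG as bound. In this buffer, 0.05% LDAO causes CpG 1018 to leave solution even when aluminum is absent and no precipitate can be seen. Subtraction would record that material as adsorbed, and the error would carry into the interpretation of the antibody data.

1. Work out the final LDAO concentration, counting every stock, so that the checks represent the real dose.
2. Put replicate aluminum-free CpG samples, with and without that much LDAO, through the dose's incubation and centrifugation. Read A260 against matched blanks. This is the essential step, because outcomes are not uniform across labs and a control containing LDAO cannot reveal its own loss. A reduction greater than replicate scatter shows that the measurement is affected.
3. Bring LDAO down to the minimum the antigen needs. For orientation, 0.004% leaves CpG alone at 0.6 mg/mL fully dissolved overnight at 2–8 °C.
4. Test recovery with antigen but no aluminum against the detergent-free reference, including antigen in that sample's blank. With antigen present, some loss may continue even at 0.001–0.004%. If it does, try a small preparation without LDAO and check that the antigen remains soluble.
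5. Adsorb CpG to the aluminum hydroxide in the stated buffer, then add antigen. Final concentrations of 0.3 mg/mL CpG and 0.75 mg/mL aluminum adjuvant give a workable formulation.
6. Centrifuge the spare portion and measure supernatant CpG, allowing for antigen absorbance. Free CpG in micrograms equals that concentration in mg/mL multiplied by the injection volume in microliters.
7. Record the LDAO level and aluminum-free recovery beside the result, because they determine what the remainder means. Where recovery falls short, describe the remainder as CpG not recovered in the supernatant. Where recovery is full, enter added minus free as bound and sign off the record.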